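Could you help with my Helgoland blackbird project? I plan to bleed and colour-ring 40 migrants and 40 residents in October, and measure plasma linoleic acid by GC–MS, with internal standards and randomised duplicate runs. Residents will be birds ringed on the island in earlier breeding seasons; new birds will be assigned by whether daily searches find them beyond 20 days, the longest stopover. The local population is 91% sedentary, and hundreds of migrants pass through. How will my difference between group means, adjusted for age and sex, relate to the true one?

Both groups are sampled on the same island in the same month, and your internal standards and randomised runs should make analytical errors act alike on them. Assignment errors are different, because they do not cancel: a wrong label in either direction pulls the means together.

Some previously ringed breeders could be about to migrate. With 91% sedentary, that is roughly three or four of your 40 residents, and fewer if some have already left or established breeders are especially sedentary. A newcomer that stays for the winter could also be labelled resident, although it has at least stopped migrating. Conversely, an unringed local that dies or escapes your searches would be labelled a migrant. Daily searches on so small an island should miss few living birds, and passage birds dominate the new captures, so I would expect only one or two such cases.

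If misassigned birds resemble their true group, the observed difference is the true one multiplied by one minus the sum of the two contamination fractions. With 9% in one group and 3% in the other, you would retain 88%. Halving the difference would require the fractions to total 50%, which is implausible here.

Migrants also differ in origin, recent diet and time since flight, all of which can affect linoleic acid. These are largely part of the real contrast between the groups, although they prevent you from attributing it to migratory physiology alone. Catching both groups across the same dates and hours will keep sampling from adding a difference of its own.

Your adjusted difference should therefore be a reasonable, slightly conservative estimate, with the same expected sign and roughly 85–95% of the true magnitude, apart from sampling error. I would go ahead, and use the searches to confirm that your previously ringed residents also stay.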